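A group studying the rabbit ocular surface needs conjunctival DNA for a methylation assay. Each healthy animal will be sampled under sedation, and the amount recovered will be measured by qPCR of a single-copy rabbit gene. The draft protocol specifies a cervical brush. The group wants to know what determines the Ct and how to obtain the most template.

Write yield as N = cells contacted × fraction detached × fraction retained × fraction released × DNA per cell. Stiffness mainly raises the second factor, so poor fit or release can outweigh harder scraping. Indeed, in healthy cats' eyes, small, soft flocked swabs recover about fivefold more DNA than cervical brushes, even under anaesthesia.

Start with the swab, but verify it, since rabbits may differ. Randomise the devices between each rabbit's eyes. At threshold, N × (1 + E)^Ct is constant, where E is amplification efficiency. Hence swab yield/brush yield = (1 + E)^ΔCt, with ΔCt the mean paired difference, brush minus swab.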